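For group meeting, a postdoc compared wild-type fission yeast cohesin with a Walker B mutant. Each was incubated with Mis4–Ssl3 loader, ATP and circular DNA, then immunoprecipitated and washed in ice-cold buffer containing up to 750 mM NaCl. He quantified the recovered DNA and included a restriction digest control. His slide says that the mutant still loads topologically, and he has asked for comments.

Scoring salt-resistant circles and confirming their release by digestion is standard, but it also counts unfinished complexes. A mutant that cannot hydrolyze ATP stalls with DNA enclosed between the loader and Smc3, and in the cold this enclosure passes both tests.

Before presenting, he should give both proteins' washed beads a full hour at 32°C in 500–750 mM NaCl without nucleotide, then wash again. Stalled complexes let go, whereas completed ones mostly hold. He should report the remaining DNA over input against a no-nucleotide control, and relabel his original values as total salt-resistant entrapment.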